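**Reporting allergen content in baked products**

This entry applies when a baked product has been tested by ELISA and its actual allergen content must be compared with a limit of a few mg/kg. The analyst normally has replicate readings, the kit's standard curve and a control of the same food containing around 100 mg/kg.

1. Do not correct trace readings with that control. Recovery can drop from roughly 80% to 40% at trace levels, halving your answer despite tight replicates.
2. Bake a blank and references at 0.5, 1, 2 and 5 times the limit, adding the allergen beforehand so that it undergoes processing.
3. Extract them alongside samples, because evidence from other kits and recipes is thin.
4. Plot readings against true content per finished mass, and interpolate between the references bracketing each sample, so that the correction matches its level.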